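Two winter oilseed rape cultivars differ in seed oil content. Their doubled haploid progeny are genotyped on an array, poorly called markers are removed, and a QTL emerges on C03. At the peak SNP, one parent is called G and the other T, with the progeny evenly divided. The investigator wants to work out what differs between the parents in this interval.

Suppose a probe reads G from C03 and, more weakly, T from its A homoeologue. An intact parent is called G, and one lacking the C segment is called T. Doubled haploids inherit either chromosome equally, giving 1:1, exactly like true alleles. Segregation therefore cannot establish presence.

This probe behaviour is inferred, but loss makes two checkable predictions. Strictly C-specific neighbours will fail together in T lines, so inspect the discarded markers by position. An amplicon shared by both subgenomes will lack C-diagnostic bases in the T parent, so sequence one before comparing alleles.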